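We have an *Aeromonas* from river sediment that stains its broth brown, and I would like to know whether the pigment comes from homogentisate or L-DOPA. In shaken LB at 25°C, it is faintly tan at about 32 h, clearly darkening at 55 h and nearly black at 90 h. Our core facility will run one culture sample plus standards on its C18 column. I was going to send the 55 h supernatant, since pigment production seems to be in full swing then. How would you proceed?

Spend your one sample on the first faint tan. Watch a fresh flask from well before 32 h and collect as soon as it changes, whatever the clock says. By 55 h the homogentisate could be undetectable. Most of it can be lost within half a day of onset, probably to oxidation products that continue to build colour long afterwards.

Clear the sample at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL, respin, and freeze at −20°C. Ask the facility to dilute it threefold in 10 mM acetic acid, filter it, and elute with 90% 10 mM acetic acid and 10% methanol. They should read 290 nm for homogentisate and 260–280 nm for L-DOPA, and confirm peaks by spiking or mass spectrometry.

This advice rests largely on one strain, so also freeze acidified samples from up to 12 h either side. If homogentisate is absent, run those before ruling out pyomelanin. L-DOPA alone would not decide the matter, because colourless *Aeromonas* cultures can contain it too.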